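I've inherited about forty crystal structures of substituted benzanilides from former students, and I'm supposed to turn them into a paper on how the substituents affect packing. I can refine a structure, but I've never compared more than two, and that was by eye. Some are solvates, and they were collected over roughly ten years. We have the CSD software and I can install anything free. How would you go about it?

Sort them into packing families first, then ask which substituents explain the grouping. Start with checkCIF and a spreadsheet of substituent, cell, space group, Z′, temperature, solvent and disorder. Use ConQuest to add published analogues.

Run Mercury's Crystal Packing Similarity across the set with 20 to 30 molecules and 20% and 20° tolerances, allowing molecular differences and ignoring hydrogens. With elongated molecules, the default 15 can cover just one double layer and miss different stacking, so check that the overlays extend further. Keep only major disorder components and analyse solvates separately. Confirm full matches in XPac before calling them isostructural, checking that its 3-D match includes every molecule, as it can skip alternate ones. Partial matches may reveal shared chains or layers. CrystalCMP will give you a dendrogram.

For each family, compare hydrogen bonding and ring twists against substituent size and position, then calculate CrystalExplorer energies for representatives. Build the paper around those families and their exceptions. Track down the reflection files early, since older structures may need refining again.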